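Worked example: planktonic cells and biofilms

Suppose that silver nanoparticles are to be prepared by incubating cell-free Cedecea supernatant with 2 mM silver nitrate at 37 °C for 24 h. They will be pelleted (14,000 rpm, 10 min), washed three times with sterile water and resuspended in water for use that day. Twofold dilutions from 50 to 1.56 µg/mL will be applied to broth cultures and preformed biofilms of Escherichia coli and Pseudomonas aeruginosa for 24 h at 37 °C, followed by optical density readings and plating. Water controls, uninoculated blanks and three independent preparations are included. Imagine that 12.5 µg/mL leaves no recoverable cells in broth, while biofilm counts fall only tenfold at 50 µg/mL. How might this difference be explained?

Both cultures receive the same stock, so start with whether anything in it could distort your comparison. Leftover silver nitrate is a candidate, since 2 mM corresponds to about 216 µg/mL of silver. However, if each spin leaves roughly 5% of the liquid, three washes reduce that to around 0.03 µg/mL or less before you dilute it, far below a killing dose. Same-day use also limits dissolution in storage. Ions released during exposure are part of how the particles work, and their being mopped up more readily in a biofilm would be part of the explanation.

The cultures also differ in biomass, so equal concentrations don't give equal silver per cell. A typical broth inoculum contains roughly 10⁵–10⁶ cells per mL, whereas a preformed biofilm may hold 10⁷–10⁸ per well, along with matrix that binds silver. Your water controls don't cancel that difference, and it could account for an appreciable share of the gap. It doesn't make the survival an artefact, but you would need a density-matched suspension to say how much protection comes specifically from biofilm organisation. Nor can the plating detection limit explain the result, since clearing such a broth inoculum means roughly four logs of killing or more, against one log at four times the dose.

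The likeliest explanation is therefore ordinary biofilm tolerance. Dispersed cells are directly exposed to particles and the ions they release. In a biofilm, polysaccharides, proteins and extracellular DNA trap particles, while the matrix and abundant outer cells, including dead ones, bind silver before it reaches the interior. Low oxygen there slows oxidative ion release, and slowly growing cells are harder to kill. You can conclude that the preparation is bactericidal in broth at 12.5 µg/mL, while biofilm eradication under these conditions would need more than 50 µg/mL, over four times as much. No heritable resistance is needed to explain that.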